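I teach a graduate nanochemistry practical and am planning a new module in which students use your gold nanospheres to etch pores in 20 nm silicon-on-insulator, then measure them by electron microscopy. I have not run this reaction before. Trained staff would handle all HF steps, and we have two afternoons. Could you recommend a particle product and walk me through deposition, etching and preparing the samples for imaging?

I would use 40 nm citrate-stabilized gold nanospheres in water. They are easy to find by SEM and have no polymer coating to block contact. Choose 200 nm instead if you want students to count them by dark-field microscopy. Pores may be under 10 nm, much smaller than the particles.

Rehearse these starting conditions once, then run steps 1 to 4 on the first afternoon and step 5 on the second.

1. Clean 1 cm chips with acetone, isopropanol and 10 minutes of UV-ozone. Have staff strip the oxide in 1% HF for 30 to 60 s just before deposition.
2. Cover each with 50 µL of colloid at about OD 1 for 10 minutes, rinse and blow dry. Aim for roughly one particle per 10 square micrometers. If too few stick, acidify a fresh aliquot to pH 3 to 4, discarding any that turns blue.
3. Have staff mix 5 mL of water, 10 mL of 48% HF and 30 µL of 30% hydrogen peroxide (about 20 mM) and etch chips under a small drop for 15, 30 and 60 s, unstirred at room temperature. Keep the peroxide this low, because in thin silicon on oxide an excess can drive the gold sideways, cutting slits. Include a gold-free control. This requires PTFE vessels, an HF-rated hood, full protective equipment, calcium gluconate gel and agreed emergency and waste procedures.
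4. After staff have rinsed the chips in three water baths, transfer them to isopropanol and air dry. Do not sonicate, because the film is now undercut.
5. Mount uncoated, ground the top silicon with conductive tape, and image at 2 to 5 kV with an in-lens detector. HF hollows the oxide beneath each pore, leaving a halo that students can count even when the pore is unresolved.

If the rehearsal gives no halos, check particle coverage and use fresh peroxide. If halos merge or the film collapses, reduce coverage or time. The bath may need tuning for your wafer, so if you see slits or elongated halos, halve the peroxide at fixed HF.

Accurate diameters below 10 nm need TEM, so for that, etch chips with prefabricated silicon windows. Keep your best rehearsal samples as spares so every group has something to measure.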